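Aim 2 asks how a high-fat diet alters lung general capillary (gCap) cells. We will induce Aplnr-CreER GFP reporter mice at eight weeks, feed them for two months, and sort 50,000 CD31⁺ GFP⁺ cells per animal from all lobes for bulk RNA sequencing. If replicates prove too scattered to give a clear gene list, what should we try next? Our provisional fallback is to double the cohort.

The fallback assumes that each tube holds the same kind of cell. When a selection marker admits several kinds, their proportions can vary between preparations, and genes concentrated in the rarer kinds swing accordingly. Extra animals help with random variation, but if a treatment shifts the mixture, they only make the misleading difference more significant.

Your tubes could differ in this way. Aplnr-CreER marks mainly gCap cells, yet roughly 4% of marked cells in tissue sit in arteries and veins. That count may omit tiny vessels, and nobody has measured the share after sorting. If diet increases their recovery, you would report venous or arterial genes as induced in capillaries.

Before ordering mice, see whether Slc6a2, Amigo2 or Gja5 tracks the scatter. Do not rely on Gpihbp1 or Npr3, which labeled venules share. Then regard CD31⁺ GFP⁺ cells as an enriched parent population and pilot two candidate gates within it, CD157-negative to remove veins and Kit-high to favor gCap cells. Set both with fluorescence-minus-one controls, and assay the parent, selected and discarded fractions. Tighten until those three vessel markers stop falling or yield becomes limiting. If the fractions will not separate, spend the contingency budget on single-cell sequencing and select gCap cells computationally.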